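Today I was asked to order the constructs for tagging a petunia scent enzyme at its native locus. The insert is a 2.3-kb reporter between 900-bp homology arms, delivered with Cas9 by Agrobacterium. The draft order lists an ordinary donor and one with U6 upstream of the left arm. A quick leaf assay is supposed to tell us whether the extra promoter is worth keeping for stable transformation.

This pair could make me discard a useful promoter. U6 may be ineffective on the left yet help severalfold from the right, and retreating to the ordinary donor could leave me without lines. I will order a third version with U6 beyond the right arm, antisense to the insert. With nuclease and guides held constant, I will normalize two-day reporter activity to the ordinary donor over three or more independent infiltration experiments and keep the strongest design. The right-end preference is only lightly supported, so my petunia assay must decide.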